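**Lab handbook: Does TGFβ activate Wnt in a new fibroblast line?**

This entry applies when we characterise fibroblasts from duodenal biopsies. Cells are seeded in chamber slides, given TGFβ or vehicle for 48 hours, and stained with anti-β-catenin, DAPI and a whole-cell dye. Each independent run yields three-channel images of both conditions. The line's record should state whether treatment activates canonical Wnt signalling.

Score nuclear β-catenin relative to the same cell's cytoplasm. TGFβ can make the entire cell richer in β-catenin without starting Wnt transcription, so bright nuclei occur with or without activation.

1. **Set up controls.** Alongside vehicle, include secondary-only chambers, APC siRNA and non-targeting siRNA. Real activation stabilises cytoplasmic protein too, so you need the knockdown to show whether, and how far, the score moves.

2. **Draw two compartments.** Use DAPI for the nucleus and the dye for the cell boundary. Exclude the nucleus from the cytoplasmic mask so that the signals stay separate.

3. **Correct both means.** Subtract the matching compartment's secondary-only value. Leftover uniform background drags ratios towards one, particularly in faint cells.

4. **Divide, cell by cell.** Calculate corrected nuclear mean / corrected cytoplasmic mean. This step matters most, because it removes any proportional change in abundance.

5. **Compare within runs.** Summarise each condition per run and pair treatment with vehicle, since runs are the independent replicates.

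6. **Check spreading.** If it changed, recalculate using a perinuclear ring to make sure shape is not driving the answer.

7. **Record the ratio with both intensities.** Higher nuclear signal with a higher ratio supports activation. If both compartments gain but the ratio stalls or drops, enter "accumulation without nuclear enrichment".

8. **Test transcription in every line.** Use AXIN2 expression or TOP/FOP with serum matched, because other groups report mixed outcomes and TGFβ may activate some cells. Do not substitute "active" β-catenin, LEF1, TCF7 or collagen I, which can all increase without activation.

Support for this approach rests mainly on one line at one time point, so there is no numerical cutoff. Its sensitivity to weak, brief or ligand-driven signals is unknown. It says nothing about noncanonical Wnt and can overlook transcription-level inhibitors such as ICG-001.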